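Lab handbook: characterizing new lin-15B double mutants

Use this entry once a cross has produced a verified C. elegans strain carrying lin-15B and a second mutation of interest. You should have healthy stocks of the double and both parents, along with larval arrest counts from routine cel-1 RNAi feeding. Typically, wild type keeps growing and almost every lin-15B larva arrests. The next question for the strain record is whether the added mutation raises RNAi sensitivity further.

1. Grow cel-1 and empty-vector cultures and equalize their densities. You need a weaker dose to see anything beyond nearly total arrest, and volume ratios reflect dose only when densities match.

2. Seed undiluted cel-1 culture and RNAi-to-vector mixtures of 17:3, 3:1, 2:1 and 1:1. These give 100%, 85%, 75%, 67% and 50% RNAi. This spacing matters most. Arrest probably requires a level of knockdown that sensitive mutants barely reach, so it may be almost gone by 2:1. A customary series of halvings can miss the entire decline.

3. Score the more sensitive parent on all five, adding the double if you have plates. That parent sets the baseline the double must beat.

4. Keep the strongest mixture that arrests roughly 5–20% of that parent, with 2:1 as your first candidate. A baseline near the floor leaves plenty of room for enhancement, while extra dilution risks losing the double's response too.

5. If arrest plunges between two neighboring mixtures, put the double on the weaker one or make an intermediate. The double may still respond where its parent has stopped. Use less than 50% RNAi only when arrest remains high at 1:1.

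6. Test the double and both parents on a single batch of plates, because minor batch differences are magnified on a steep curve. Adjust the dose if all strains arrest almost completely or hardly at all, since neither outcome distinguishes them.

7. Include vector-only plates for each genotype and avoid high temperatures. Many synMuv B mutants arrest in the warmth without any RNAi.

8. Repeat with an inherently weak clone such as myo-2, scoring L1 arrest. Agreement shows that the effect extends beyond cel-1. Infer separate pathways only if both alleles are null, because partial defects in one pathway can also add up.

These ratios and the target range rest on little evidence and may shift with strain or induction, so never omit the pilot. Clones that fully affect wild type may need far more dilution and still warrant a broad series.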